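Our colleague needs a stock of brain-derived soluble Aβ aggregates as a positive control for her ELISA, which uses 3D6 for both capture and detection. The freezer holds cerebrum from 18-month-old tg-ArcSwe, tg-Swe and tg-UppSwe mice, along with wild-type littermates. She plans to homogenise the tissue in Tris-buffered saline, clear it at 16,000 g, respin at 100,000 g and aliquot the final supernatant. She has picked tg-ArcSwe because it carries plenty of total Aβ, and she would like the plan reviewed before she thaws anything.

Her choice of tissue is sound, and she can keep it.

Picking by total Aβ goes wrong among these lines when the material to be used is the 16,000 g supernatant. At 18 months, tg-UppSwe has much less total Aβ than the other two, yet it gives the most aggregate signal in that fraction with 3D6 on both sides of the sandwich. Anyone stopping at that spin would pass over the best source by going for the heaviest burden.

Her stock, however, is the 100,000 g supernatant. Much of the tg-UppSwe signal sediments at that speed, leaving the line in last place, behind tg-ArcSwe and tg-Swe. The origin of the sedimenting material is unsettled, but it has no bearing on her plan, since she will leave that material in the pellet. Her age group, buffer and antibody pair also match the conditions under which this order is known, so she has no need to spend brains comparing the lines again.

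The work can proceed as follows.

1. Weigh the tg-ArcSwe cerebrum and bead-homogenise it at 1:5 tissue to Tris-buffered saline. Treat wild-type cerebrum identically to provide a blank.
2. Spin for one hour at 16,000 g and 4 °C, and collect the supernatant.
3. Respin that supernatant at 100,000 g, keeping it cold, and draw off the liquid without disturbing the pellet.
4. Run a dilution series in the 3D6-3D6 ELISA beside the blank, and choose a working dilution within the range where signal follows concentration.
5. Aliquot the stock and record the line, age, buffer and both spins, so that later users know which fraction they have.

If the tg-ArcSwe tissue runs short, tg-Swe is also a suitable source for a new batch. The plan is approved as written, and she should go ahead with tg-ArcSwe.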